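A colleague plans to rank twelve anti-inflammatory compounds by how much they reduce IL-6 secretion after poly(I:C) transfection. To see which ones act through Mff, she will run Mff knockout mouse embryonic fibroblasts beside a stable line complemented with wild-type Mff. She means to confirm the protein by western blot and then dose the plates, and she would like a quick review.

The detail that matters is that her wild-type Mff is stably expressed. Such a line has been known to leave antiviral cytokine induction unrestored in these fibroblasts, because its Mff becomes heavily phosphorylated at S146. Her western would pass it. She would then be comparing two deficient lines, and could wrongly decide that no compound acts through Mff.

Before dosing, she should transfect the complemented line, empty-vector knockouts and wild-type cells with low-molecular-weight poly(I:C) at 1 µg/mL. At 8 h she should measure IFN-β mRNA against unstimulated wells, along with IL-6, since her ranking rests on it. The line is usable if its induction clearly exceeds the knockout's and moves toward wild type.

If it falls short, a blot of phosphorylated and total Mff will help diagnose why. Both transient wild-type Mff and stable S146A restore the response. However, S146A blunts the normal suppression by oligomycin, so it might understate compounds that act through energy stress.

My recommendation is to run the pilot first and, if the line fails, screen in transiently complemented cells that pass the same test.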